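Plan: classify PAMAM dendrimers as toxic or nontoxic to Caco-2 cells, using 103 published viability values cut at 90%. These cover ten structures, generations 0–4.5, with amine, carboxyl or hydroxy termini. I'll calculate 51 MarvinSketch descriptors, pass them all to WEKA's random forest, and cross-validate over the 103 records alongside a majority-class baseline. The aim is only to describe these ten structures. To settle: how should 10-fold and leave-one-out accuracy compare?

Each record begins as a viability measurement for one dendrimer at a particular concentration and exposure time. The 90% cut keeps only a label, and the descriptor calculation keeps only the structure, so dose, time and assay conditions are left behind. The 103 records therefore reach the forest as at most ten distinct descriptor vectors, with about ten labels each. The forest can do little more than return each structure's majority label. This caps accuracy wherever a dendrimer is harmless at low doses and toxic at high ones, but it caps both validation schemes equally.

Passing in all 51 descriptors might seem to invite overfitting. To matter, the uninformative ones would have to change the label assigned to a structure. However, they are constant within each structure, so they cannot fit noise among its records, and different splits lead to much the same ten groups. Filtering should change little.

At validation, leave-one-out trains on 102 records and 10-fold on about 93. Either way, a held-out record almost always leaves others of the same structure in training. That would flatter predictions for new dendrimers, but it suits the stated aim. The schemes diverge mainly when a structure's labels are nearly tied, because removing one record tips the vote against that record. Leave-one-out can then score slightly worse, although 10-fold suffers some of the same effect. A large gap would require several closely balanced structures, which a tally of labels would reveal.

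The two accuracies should therefore be nearly the same, roughly within a few percentage points, with neither reliably higher. One record is worth about one point, so such a gap means little. Both should lie at or somewhat below the accuracy of assigning each structure its majority label, and should beat the overall baseline to the extent that those majorities differ between structures.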